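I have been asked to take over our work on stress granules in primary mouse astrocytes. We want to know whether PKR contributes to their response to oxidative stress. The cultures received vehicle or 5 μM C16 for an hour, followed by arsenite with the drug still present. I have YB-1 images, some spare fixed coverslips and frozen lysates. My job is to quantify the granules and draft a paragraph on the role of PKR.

The hour in 5 μM C16 is what matters here. That exposure can nearly eliminate granules while leaving eIF2α phosphorylation intact, even though arsenite signals mainly through HRI. Like actinomycin D, C16 sends nuclear HuR and TIA-1 into the cytoplasm, where they may keep released mRNA soluble. Counting granules therefore cannot tell me whether PKR is involved.

I will stain HuR after vehicle, C16, arsenite and both treatments together. For each astrocyte, I will divide mean nuclear intensity by mean cytoplasmic intensity. Values below the matching vehicle control indicate relocation. Against that ratio I will plot YB-1 granule signal, calculated as total granule area × (mean granule intensity − surrounding cytoplasmic intensity).

I will also blot the lysates for phospho-eIF2α. If it holds while granules disappear, the block is downstream or parallel.

The evidence for this effect is correlative and comes from one rat kidney line, so my astrocytes need their own check. Before writing about PKR, I want a knockdown or a dose that inhibits it without moving HuR.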